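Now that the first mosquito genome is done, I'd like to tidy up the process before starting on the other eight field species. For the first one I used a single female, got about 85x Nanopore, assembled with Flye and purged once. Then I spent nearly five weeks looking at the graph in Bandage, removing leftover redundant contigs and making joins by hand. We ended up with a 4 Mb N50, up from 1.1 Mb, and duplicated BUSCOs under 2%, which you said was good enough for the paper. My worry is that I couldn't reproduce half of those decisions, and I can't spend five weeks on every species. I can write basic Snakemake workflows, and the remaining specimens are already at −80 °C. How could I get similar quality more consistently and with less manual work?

I'd try replacing Flye with hifiasm in ONT mode, using your first mosquito as the benchmark. Most of that manual work probably came from heterozygosity, which hifiasm handles by separating haplotypes. It needs R10.4.1 reads, ideally with Dorado super-accuracy basecalling. Run it on your existing data and compare with the curated assembly. Similar completeness, duplication under about 2% and an N50 of a few megabases without editing would be enough to adopt it.

In Snakemake, I'd chain read filtering (start at Q10 and 5 kb, if that leaves 50x), k-mer profiling, hifiasm with --ont, contaminant screening with FCS-GX or BlobToolKit, and QC with Diptera BUSCO, Merqury and read depth. Add purge_dups only when duplication or size is excessive, and inspect its coverage histogram, because the automatic cutoffs can be wrong in very heterozygous insects. Pin software versions and keep species settings in one config file.

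If your reads are R9, keep Flye and script a loop that removes the reads behind the graph's forks, since purging alone can't repair breaks. Flag haplotigs with purge_dups, align reads to the whole assembly including haplotigs (LAST with last-split), discard those assigned to haplotigs and reassemble. Repeat until none are flagged, resetting cutoffs each round because filtered regions fall to half depth (about 40x for you). Pick the round that best balances N50 and duplication, not necessarily the last, checking that complete BUSCOs don't fall, then polish. The gain in mosquitoes is uncertain, so test it against your once-purged and curated assemblies.

For new species where hifiasm disappoints, try that loop, HERRO correction followed by Verkko, or PacBio HiFi with a low-input prep when DNA is scarce. If you need chromosomes, Hi-C with YaHS is the best replacement for hand joining, and it can come from other specimens of the same species. RagTag against a close relative is cheaper, but can hide real inversions.

Stay with one female per species, since pooling adds haplotypes, and aim for 60x or more. Confirm each identification by barcode, avoid blood-fed specimens and don't thaw them before extraction. Take one species all the way through before extracting the other seven.

Finally, set the stopping rule beforehand, say 95% complete BUSCOs, under 2% duplicated and plausible size, and cap curation at two days. Spend that on misjoins, since extra N50 rarely changes gene-level conclusions. Record every edit in an AGP or BED file that the workflow applies, so even the manual decisions are reproducible.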